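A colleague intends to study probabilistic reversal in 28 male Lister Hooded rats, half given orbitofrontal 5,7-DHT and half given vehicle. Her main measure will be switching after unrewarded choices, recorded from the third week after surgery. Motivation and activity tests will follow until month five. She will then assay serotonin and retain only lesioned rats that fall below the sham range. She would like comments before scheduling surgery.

The retention rule should go. This lesion removes around four fifths of orbitofrontal serotonin at three weeks, but after three months even rats with reversal deficits can have sham-like levels. Her rule could discard them while leaving depletion during testing unknown. Regrowth is the leading explanation, still unconfirmed, and weak initial lesions are another possibility.

She should enlarge the surgery batch by at least five rats per group, keeping infusions, anesthesia, analgesia, diet and training matched. When reversal starts, she should randomly select that many from each group and compare their orbitofrontal serotonin.

Is this certain to work? No. It is a workable design that hasn't been shown to outperform others, and it validates the procedure without certifying any tested rat's lesion. Variable assays may also demand more animals, so she should check the confidence interval around percentage depletion. It does supply a measurement from the relevant week, which her plan lacks. I recommend adding the animals and interpreting the switching data only if early depletion is strong.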